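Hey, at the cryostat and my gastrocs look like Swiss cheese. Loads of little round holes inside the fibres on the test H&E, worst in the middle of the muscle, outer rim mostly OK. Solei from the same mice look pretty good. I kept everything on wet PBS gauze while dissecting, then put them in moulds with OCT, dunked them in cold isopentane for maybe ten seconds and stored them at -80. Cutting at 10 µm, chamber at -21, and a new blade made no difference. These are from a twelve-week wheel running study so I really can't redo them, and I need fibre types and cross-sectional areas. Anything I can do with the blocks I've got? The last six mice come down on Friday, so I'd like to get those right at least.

That's ice crystal damage from slow freezing, which is why the thick gastroc centres suffered while the rims and solei escaped. Wet gauze added water, the OCT insulated them, and ten seconds was too short. Your cryostat settings are fine.

The blocks are probably still usable. Fibre typing usually survives, so try laminin plus myosin heavy chain staining first, and sample another level where the muscle is thinner. If the outlines are intact, measure area and minimum Feret diameter from laminin, excluding distorted fibres by a fixed rule, blind to group. Damage can inflate sizes, so check it's similar in runners and controls. Don't measure only the rim, because superficial gastroc is mostly IIb and you'd miss the deep oxidative fibres.

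If the centres are unmeasurable, thawing and refreezing can close many of the holes. Bank sections first, then take your least valuable block, let it just thaw at room temperature, remove the OCT, blot and refreeze as below. This can change fibre size, so compare before and after, and treat all groups alike if you adopt it. Your solei provide a good fallback dataset.

On Friday, skip the wet gauze, blot each muscle and freeze it promptly at resting length. Stand it on cork in a little tragacanth or OCT, leaving the belly bare. Cool isopentane in a metal cup in liquid nitrogen until white solid forms on the bottom, around -150 to -160 °C, then plunge for 20 to 30 seconds with gentle movement. Let the bath recool between samples. Transfer with chilled forceps to dry ice, let the isopentane evaporate, and store in precooled tubes at -80.

Freeze and section a spare gastroc before Friday to prove the method. Record those last six as a separate freezing batch, especially if they're mostly from one group, since better preservation could masquerade as a running effect.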